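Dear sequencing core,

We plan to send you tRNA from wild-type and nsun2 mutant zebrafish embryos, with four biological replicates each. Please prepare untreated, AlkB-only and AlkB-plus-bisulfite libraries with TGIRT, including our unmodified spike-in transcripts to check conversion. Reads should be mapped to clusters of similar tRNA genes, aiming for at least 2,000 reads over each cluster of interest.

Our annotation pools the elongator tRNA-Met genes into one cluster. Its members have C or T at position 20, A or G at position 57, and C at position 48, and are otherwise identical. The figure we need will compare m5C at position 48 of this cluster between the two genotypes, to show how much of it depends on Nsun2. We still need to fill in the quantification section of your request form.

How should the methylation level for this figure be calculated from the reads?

Every member of your cluster has C at position 48, which is what I need for a simple calculation. After bisulfite treatment, an unmethylated C there reads as T and a methylated one stays C. No member contributes a genomic T that I could mistake for an unmethylated molecule.

The C or T at position 20 gives me brief pause, because conversion will largely erase that distinction. That would matter if you wanted a value for each gene, but those reads still belong to the same cluster under bisulfite-aware mapping. The A or G at position 57 is unaffected by conversion and likewise does not alter the call at 48. The pooled value will be weighted by how much each member contributes, which suits a figure about the cluster.

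I also consider whether the reads will reach the site. Reverse transcription starts at the 3′ end, under thirty bases away, and the main obstacle on the way is m1A58. AlkB treatment and TGIRT should largely overcome it. Some reads will still be short, so the denominator should contain only those that cover position 48.

With 2,000 such reads, sampling error is at most about one percentage point, and even 500 would give only about two. I expect variation among your four replicates to matter more. Incomplete conversion of 1% would turn a true 80% into 80.2%, and a true zero into 1%. That is negligible beside a substantial loss, and your spike-ins will show whether conversion is in that range. The untreated and AlkB-only libraries read C regardless of m5C, so they do not enter the calculation.

I am confident that the standard measure is right here. On the form, ask for C reads divided by C plus T reads at position 48 of the pooled cluster, calculated separately for each AlkB-plus-bisulfite replicate. We would plot the four values per genotype and report the difference between their means. Dividing that difference by the wild-type mean gives the share of methylation lost in the mutant.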